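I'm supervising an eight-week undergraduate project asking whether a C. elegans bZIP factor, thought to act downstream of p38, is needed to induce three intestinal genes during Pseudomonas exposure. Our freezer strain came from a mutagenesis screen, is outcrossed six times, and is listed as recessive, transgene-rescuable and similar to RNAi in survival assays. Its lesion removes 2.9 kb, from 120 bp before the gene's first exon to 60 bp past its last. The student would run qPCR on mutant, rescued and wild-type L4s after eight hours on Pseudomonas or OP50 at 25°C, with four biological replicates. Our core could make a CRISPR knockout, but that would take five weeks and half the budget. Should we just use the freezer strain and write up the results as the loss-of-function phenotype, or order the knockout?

The main reason to distrust a screen allele is that it may retain some function. A missense change, splice defect or late stop can leave an active product, making normal gene induction hard to interpret. This deletion, however, runs from before the first exon to beyond the last. With the whole annotated gene gone, there is no coding sequence left to yield a truncated protein or an alternatively spliced one. It is a molecular null, and a CRISPR allele could not be more complete.

Background mutations are the next possibility. Six outcrosses should have removed most unlinked ones, although closely linked changes can persist. The reported transgene rescue and similarity to RNAi both tie the survival phenotype to this gene. Survival is a different readout from induction, but the student's design includes the rescued strain, so it tests that attribution directly for the three transcripts.

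The deletion might also remove a neighbor's regulatory element or a small gene within an intron. Nothing stated points to either, the deletion extends only 120 and 60 bp beyond the gene, and the agreement with RNAi argues against a neighbor being responsible. A CRISPR deletion of the same gene would largely share this possibility anyway.

The assay itself suits the question. OP50 controls for each genotype distinguish lost induction from lower basal expression, and eight hours of exposure at L4 normally precedes substantial killing. Four biological replicates are reasonable for the sizable changes typical of infection response genes. Redundancy with another factor could leave induction intact, but that would be a valid answer about whether this one is required, and a new knockout would give the same answer.

The knockout would thus consume five of the eight weeks and half the budget to reproduce what is already available. Use the freezer strain and write up the results as the loss-of-function phenotype, describing the deletion and presenting the rescue data alongside. Confidence in that choice is high.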